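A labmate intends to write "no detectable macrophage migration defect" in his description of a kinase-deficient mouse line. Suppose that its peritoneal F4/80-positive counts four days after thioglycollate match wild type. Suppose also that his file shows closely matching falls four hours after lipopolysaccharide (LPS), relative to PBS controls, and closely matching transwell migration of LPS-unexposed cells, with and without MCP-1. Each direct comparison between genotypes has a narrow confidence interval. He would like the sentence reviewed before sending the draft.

The sentence is justified. Wording like this causes trouble when the day-4 count is its only support. In heme oxygenase-1 heterozygous mice, that count looks ordinary while the macrophages migrate less in transwells, and the cell number fails to drop clearly after LPS. A reviewer who saw only matching totals would be right to ask for both of those measurements.

Here, both are already in the file. The four-hour fall has been compared directly between genotypes and agrees closely. The transwell measures movement itself, in cells unexposed to LPS, and it agrees both at baseline and toward a chemoattractant. The narrow intervals mean that the agreement is informative, leaving little room for a sizeable difference lost in noise. His conclusion therefore holds without any assumption about what sets the day-4 total.

He should present the three comparisons together, give their intervals, and name MCP-1 as the attractant tested. No more animals are needed for this claim. He can keep the sentence as written and send the draft.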